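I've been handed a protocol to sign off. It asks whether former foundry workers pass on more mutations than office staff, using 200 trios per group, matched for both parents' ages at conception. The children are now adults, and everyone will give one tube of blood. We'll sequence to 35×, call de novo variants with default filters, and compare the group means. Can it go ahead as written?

Parental age would be most people's objection, but the matching takes care of it.

What bothers me is using a specimen collected today to say what someone carried decades ago. A population of dividing cells can lose things in the meantime, and anything handed down before the loss will seem to have come from nowhere.

If a parent's blood is now mostly one clone with a deletion, a child who received that haplotype will show inherited variants as mutations. Just one child with a thousand extra calls adds five to a mean of 200 children. Among the foundry families, that could look like occupational damage. Among the controls, it could conceal some.

So it needs an amendment. Very high counts often come from somatic deletions in parental blood, and default filters let them through. Before comparing means, I'll identify children far above their age-based expectation and plot where their calls lie. For any pile-up in one region, I'll check whether a parent has too few heterozygous genotypes there, along with a trickle of reads matching the child. I'll ask for consent to collect a second tissue in unclear cases. Where the loss is confirmed, I'll verify that masking it restores an ordinary count, and exclude the trio by the same rule in both groups.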